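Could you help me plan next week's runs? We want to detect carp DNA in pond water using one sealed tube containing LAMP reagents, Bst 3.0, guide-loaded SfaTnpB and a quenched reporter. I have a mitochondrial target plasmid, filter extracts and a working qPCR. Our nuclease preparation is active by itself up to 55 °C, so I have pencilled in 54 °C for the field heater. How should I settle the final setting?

Reporter fluorescence needs very little amplicon, less than a gel reveals, because one activated nuclease cleaves many reporters. You can therefore give up yield to protect SfaTnpB. At 54 °C your tubes may amplify well and stay dark, and the optimum is more likely 46–48 °C.

Scan the full mix from 42 to 54 °C in 2 °C steps, using about 1,000 copies and matched blanks. Score reporter signal over blank, regardless of ladders.

Next, supply the nuclease with a constant dose of heat-inactivated amplicon, adding primers, polymerase, both or neither. If cleavage drops, try one-third primers and about 30% less polymerase and other LAMP reagents. Hold nuclease, guide and reporter at 250, 750 and 250 nM.

Retest the cooler settings down to a few copies per microlitre. Take whichever consistently detects least template in 40 minutes with clean blanks, widening the scan if an endpoint wins. The evidence covers few primer sets and nothing below 46 °C, so check pond extracts and related fish against qPCR, watching for mispriming.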